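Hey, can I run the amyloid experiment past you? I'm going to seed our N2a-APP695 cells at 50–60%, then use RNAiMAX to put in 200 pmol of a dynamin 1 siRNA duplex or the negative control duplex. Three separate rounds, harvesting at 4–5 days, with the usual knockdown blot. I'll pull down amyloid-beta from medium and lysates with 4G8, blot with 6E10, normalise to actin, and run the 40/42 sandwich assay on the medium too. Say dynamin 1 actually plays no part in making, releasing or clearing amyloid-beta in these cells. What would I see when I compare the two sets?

If dynamin 1 has no role in making, releasing or clearing amyloid-beta, removing it leaves those rates per cell unchanged. So I'm asking what could produce a convincing difference while the knockdown blot and negative control both looked fine.

My first thought is off-target silencing. The control duplex shares the lipid and RNA exposure but has a different seed sequence, and three rounds would simply repeat any sequence-specific effect. Your 200 pmol is about 20 nM in 10 mL or 100 nM in 2 mL, so some unintended repression is likely, especially at the higher concentration. But most such changes are modest, and they would have to hit something that limits amyloid-beta output or turnover. APP expressed from a cDNA also usually lacks most of its native 3′ UTR, where seed matches tend to act. I can't exclude a sizeable shift, but I have no reason to predict one from this duplex.

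Then I wonder about cell number, since the sandwich assay measures what the whole dish has released. A 30% artefact would need roughly 30% fewer cells over the collection period. Starting at 50–60%, both sets should reach confluence well before harvest, and they share the crowding and transfection stress. Unless one set is visibly sparser or dying, I expect little difference. Matching the medium volume and collection time, and expressing the assay per total cell protein, would cover it.

So I'd expect a clearly weaker dynamin 1 band, with essentially the same amyloid-beta in both sets. The roughly 4 kDa bands from medium and lysates should match relative to actin, and Aβ40, Aβ42 and their ratio should agree within ordinary scatter. If a reproducible difference did appear, I'd want a second duplex or an siRNA-resistant rescue before attributing it to dynamin 1.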